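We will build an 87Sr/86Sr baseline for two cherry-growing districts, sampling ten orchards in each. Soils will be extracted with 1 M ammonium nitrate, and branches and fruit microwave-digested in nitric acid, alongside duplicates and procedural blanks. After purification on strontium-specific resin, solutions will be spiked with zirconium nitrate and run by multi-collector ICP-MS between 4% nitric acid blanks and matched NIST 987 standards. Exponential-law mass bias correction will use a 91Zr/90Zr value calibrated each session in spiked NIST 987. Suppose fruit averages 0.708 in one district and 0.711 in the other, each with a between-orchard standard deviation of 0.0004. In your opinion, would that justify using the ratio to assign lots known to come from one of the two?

If a lot were misassigned despite clean blanks, agreeing duplicates and good standards, I would first look at the zirconium correction. It corrects instrumental bias but, unlike internal normalisation to 88Sr/86Sr, leaves in any fractionation from plant uptake or incomplete resin recovery. Duplicates would share that shift, and unprocessed NIST 987 would miss it. However, a plausible shift of roughly 0.3 to 0.5 per mil in 88Sr/86Sr moves 87Sr/86Sr by only 0.0001 to 0.0002. Carrying a district mean to the midpoint, 0.0015 away, would take about 4 per mil. Baseline fruit and unknown lots would also share most of the shift.

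The other thing your controls cannot see is an unsampled orchard on different geology or heavily limed soil. Ten orchards cannot exclude such a pocket, but a standard deviation of 0.0004 suggests fairly uniform districts, provided your sites span their growing areas. The means are 7.5 standard deviations apart, and even doubling the spread would leave roughly 97% of assignments correct, assuming normal distributions.

So yes, those results would justify assigning unblended lots known to come from one of the two districts. Use the fruit baseline, process unknowns identically, and put the boundary at about 0.7095. Each mean is 3.75 standard deviations from it, so errors should be below roughly 1%, even allowing for the small baseline. I would treat values from about 0.7092 to 0.7098, or far outside both groups, as needing follow-up.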